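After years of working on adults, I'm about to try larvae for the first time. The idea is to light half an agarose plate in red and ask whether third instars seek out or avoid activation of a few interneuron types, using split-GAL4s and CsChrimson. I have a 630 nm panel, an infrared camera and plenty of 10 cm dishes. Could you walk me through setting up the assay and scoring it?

Cross your splits to UAS-CsChrimson, allow egg laying for four to six hours, and rear the larvae in darkness at 25°C on food with about 0.5 mM all-trans-retinal. Test feeding third instars at roughly four days after laying, taking them from the food, since wanderers have different light responses.

Pour level plates of about 2% agarose and use them at room temperature, moist but without puddles. Light from below, with an infrared-passing, red-blocking mask directly under half the dish for a sharp boundary. An opaque mask also works if your infrared comes from above or the side. Use 850 nm illumination and a long-pass filter on the camera. Start around 10 µW/mm² at the surface, pilot threefold lower and higher, and check that the halves stay within about 0.5°C.

Under dim light, rinse about 20 larvae in water, brush them along the midline and replace the lid. Record for five minutes. Aim for 12 to 15 plates per genotype over at least three days, with fresh larvae and agarose each time, alternating the lit side.

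Score preference as the number in light minus the number in darkness, divided by the total, so positive values mean attraction. Count larvae in a 1 cm central strip only in the total, and exclude but record lid climbers. Average counts taken every 30 seconds over the last two minutes, treating each plate as one replicate.

Compare each line with empty-split crossed to CsChrimson on retinal, plus its own no-retinal siblings. Run a positive control first: Or42a-GAL4 should give attraction, while ppk-GAL4 gives obvious bending or rolling in bright light and quickly confirms that the retinal works.

Watch the boundary before believing a score. Neurons that slow or stop crawling trap larvae in the light and mimic attraction, whereas real preference shows up as turning back at the edge. If speed changes, score the fraction of approaches from each side that end in a turn.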